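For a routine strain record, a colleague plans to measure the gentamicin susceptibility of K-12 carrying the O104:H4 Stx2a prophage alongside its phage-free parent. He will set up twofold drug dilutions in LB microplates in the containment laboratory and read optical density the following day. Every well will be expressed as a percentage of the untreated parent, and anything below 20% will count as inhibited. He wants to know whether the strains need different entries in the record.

This scoring rule could declare inhibition in a well containing no drug. In plain LB, some K-12 lysogens of this phage double at the parental rate and then lose density, ending at about 10–30% of the parent's 24-hour value. That range straddles his cutoff. How gentamicin affects the pattern would have to be observed, so the plan needs the following changes.

1. Begin with drug-free LB. Grow both strains in triplicate for 24 hours, using the assay's plates and shaking conditions, and read OD throughout. Save samples of the exponential starters and final cultures.

2. Compare each peak with its endpoint. This is the most important step. If the lysogen clearly falls while the parent holds, final OD cannot represent growth. Normalizing to the untreated lysogen would not repair the assay, since that control has itself collapsed.

3. Boil 50 μL of each saved sample for 10 minutes and run qPCR for stx2a and gapA. Substitute another phage gene if the strain lacks stx2a.

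4. Calculate ΔCt as phage Ct minus gapA Ct, and ΔΔCt as final ΔCt minus starter ΔCt. The copy ratio has changed by 2^(−ΔΔCt). Read this as a rough magnitude, since no particular value marks the onset of yield loss.

5. Describe a fall with a thousands-fold increase as a crash, probably from phage lysis. If OD falls with little increase, use colony counts and microscopy to look for aggregation or another form of death. Consider a metabolic cost when yield is low with no fall and a flat ratio.

6. Record full curves for the drug dilutions too, and repeat the controls if the medium changes.

If the lysogen holds its density as well as the parent, he can keep endpoint scoring against each strain's own untreated control. If it crashes, he should compare the strains by the lowest concentration that prevents OD from rising at any point in the run.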